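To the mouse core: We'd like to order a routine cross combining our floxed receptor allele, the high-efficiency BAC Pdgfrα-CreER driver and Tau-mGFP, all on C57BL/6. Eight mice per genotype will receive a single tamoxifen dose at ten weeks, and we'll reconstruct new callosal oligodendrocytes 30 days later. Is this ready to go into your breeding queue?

Thanks for listing the alleles. Reconstruction needs isolated cells on a dark background, and your order counts on a familiar driver to provide them. Reporters differ in how readily they recombine and where they are expressed, so clean labeling has to be established for each combination.

Your driver is the Kang line, which behaves well with Rosa26-YFP. With Tau-mGFP it gives widespread GFP at both 7 and 30 days, and a single dose doesn't prevent this. The evidence is from one laboratory, and the suggested source, neurons, is unconfirmed. Still, you could raise the whole cohort and have no cell to reconstruct.

Please amend the order to the less efficient Rivers Pdgfrα-CreERT2 line, checking its provenance because the names are so alike. Pilot it at days 7 and 30 with vehicle-treated and Cre-negative mice. Staining for GFP and PDGFRα should show distinct cells, including a subset of progenitors.

Deletion in only about half the progenitors could dilute your phenotype, so also order a Kang cohort without Tau-mGFP. Give it EdU water at 0.2 mg/mL from day 7 for about 24 days, and compare EdU-positive, CC1-positive densities between genotypes.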